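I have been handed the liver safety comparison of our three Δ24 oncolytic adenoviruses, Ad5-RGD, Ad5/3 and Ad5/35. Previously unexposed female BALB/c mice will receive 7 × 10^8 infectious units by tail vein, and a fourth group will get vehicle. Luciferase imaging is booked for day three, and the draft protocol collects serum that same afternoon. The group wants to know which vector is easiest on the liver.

I must bleed every group, vehicle included, at about 12 hours as well as at 72. Incoming capsids can kill Kupffer cells, the liver's macrophages, and the accompanying enzyme rise may be gone by imaging day. The draft could therefore pass a toxic vector. Day three stays, because injury linked to viral gene expression comes later and can be severe.

I will order ALT and AST for hepatocyte injury, plus LDH as a nonspecific sign of Kupffer cell death, since early ALT may look alike across capsids. I also need particle counts, because equal infectious doses can carry unequal capsid loads.

With humane endpoints agreed, I will watch for lethargy, prostration and bluish extremities 10–30 minutes after injection, then follow condition and weight through 72 hours. Each bleed gets its own one-way ANOVA, with Tukey's test between vectors. Luciferase brightness cannot rank toxicity for me.

These vectors may show only an early rise in BALB/c mice, but evidence is thin and labs disagree. I will check by piloting 6, 12, 24, 48 and 72 hours against vehicle.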